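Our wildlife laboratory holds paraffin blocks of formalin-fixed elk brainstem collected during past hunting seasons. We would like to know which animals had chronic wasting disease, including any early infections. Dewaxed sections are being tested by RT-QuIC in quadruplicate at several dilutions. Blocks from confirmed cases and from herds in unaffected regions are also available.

A well can rise through the elk's own prions, prions transferred during sectioning, or spontaneous aggregation.

If spontaneous reactions occur independently with probability a, the chance of at least one among n wells is 1 − (1 − a)ⁿ. Accepting any reaction across a dilution series therefore accumulates errors. Dewaxed tissue inhibits little at 10⁻² to 10⁻³, but a may be appreciable there, depending on the laboratory.

Transferred prions break that independence, because every replicate shares them. Hence cutting comes first: face each block with a new blade, sample with another, and recut suspect blocks likewise.

What remains is a trade between spontaneous signal and lost seeds. Measure it from 10⁻² to 10⁻⁸ using dozens of matched negative elk and positives that include weak cases. Keep the single best-separating dilution. Begin at 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate, although that figure comes from human brain and early infections may need heavier loading.

At that dilution, positivity requires at least two rising wells and a mean peak beyond the negatives' mean plus five standard deviations. Confirm performance on other elk of known status.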